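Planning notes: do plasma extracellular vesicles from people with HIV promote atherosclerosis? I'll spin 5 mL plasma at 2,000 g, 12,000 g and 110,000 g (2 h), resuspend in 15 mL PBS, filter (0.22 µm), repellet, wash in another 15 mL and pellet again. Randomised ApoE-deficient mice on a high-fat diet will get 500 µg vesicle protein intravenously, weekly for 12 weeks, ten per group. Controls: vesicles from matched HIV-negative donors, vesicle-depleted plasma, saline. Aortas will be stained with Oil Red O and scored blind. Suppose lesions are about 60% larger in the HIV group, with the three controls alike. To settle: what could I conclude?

Lipoproteins vastly outnumber vesicles in plasma, and some will follow them into the pellet. Since HIV and its treatment can alter blood lipids, could I simply be injecting more atherogenic lipoprotein into one group?

The carryover would have to matter against what these mice already have. An ApoE-deficient mouse on a high-fat diet carries roughly 10 mg of cholesterol in its plasma at all times. Even if my entire 500 µg of protein came from LDL, it would add only about 1 mg, once a week. The real amount will be far lower, because LDL and VLDL pellet poorly and I wash twice, and only the difference between donor groups could explain the result.

The controls point the same way. HIV-negative preparations carry lipoproteins through the same spins, and vesicle-depleted plasma retains most of its lipoproteins, yet neither raises lesion area above saline. Taking that depleted plasma from the HIV-positive donors makes it cover their oxidised or otherwise altered lipoproteins too. Carryover is therefore not a credible explanation for a 60% increase.

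With randomisation, blind scoring and a confidence interval that excludes no effect, I could conclude that the plasma vesicle fraction from these people with HIV promotes atherosclerosis in ApoE-deficient mice, whereas the same protein dose from matched HIV-negative donors does not detectably do so. The next step is to find which cargo is responsible.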